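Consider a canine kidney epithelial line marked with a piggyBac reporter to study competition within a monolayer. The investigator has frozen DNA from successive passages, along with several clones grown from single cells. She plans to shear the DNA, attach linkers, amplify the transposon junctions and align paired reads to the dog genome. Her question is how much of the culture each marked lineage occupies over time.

The most consequential choice is which alignments to keep. Reads from one insertion share a flank, so a local difference from the dog reference can push nearly all of them below a 95% BLAT identity cutoff. Even the largest lineage may vanish, inflating the rest. Counting shear lengths introduces another error: large clones run out of distinct lengths and remain underestimated after statistical correction.

1. Build the linker with a unique molecular identifier (UMI), such as two random six-base blocks around a fixed anchor. Discard anchor mismatches and record the UMI before trimming.
2. Align pairs with BWA-MEM, applying no whole-read identity cutoff.
3. Require a perfect match for the first three genomic bases beyond the transposon and at least 60 aligned bases. Accept reads in repeats only at high mapping quality, with the threshold chosen from controls.
4. Keep ambiguous hits out of the fractions and report them separately, because clustering them can create abundant false sites.
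5. Merge positions within about seven bases, checking that wider windows barely change the site count.
6. Divide each site's distinct UMIs by the sum over all sites. Calculate read and fragment fractions too. A leading site with a much lower fragment fraction is probably saturated. If UMIs are unavailable, check large clones with reads, bearing PCR bias in mind.
7. Measure copy number k independently in the single-cell clones, and expect k major sites near 1/k each. Dilute a single-copy clone into polyclonal DNA from 0% to 100%, including 50% and 75%.
8. Choose the settings with the lowest mean squared error, inspect every clone for dropout, and hold those settings across passages.

If BLAT is unavoidable, compare 95%, 80% and no cutoff, relaxing its internal threshold too, and inspect sites that jump. No setting is best everywhere.

The controls matter because the evidence comes from a single cell line. Most clones tolerate strict identity, and fragment counts can equal or outperform UMIs below about 10% abundance.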